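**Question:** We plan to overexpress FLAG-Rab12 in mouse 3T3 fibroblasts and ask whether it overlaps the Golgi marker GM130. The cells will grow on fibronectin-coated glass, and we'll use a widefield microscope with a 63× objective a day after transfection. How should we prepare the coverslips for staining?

**Best answer:** Your target shuttles on and off membranes, and you'll be supplying it in excess. Preserve such a cell whole, and the unbound surplus stains too, sometimes brightly enough to erase the contrast of an organelle. In HeLa cells, cytosolic Rab12 can conceal the Golgi pool this way, whichever end is tagged. I'd suspect the same in fibroblasts, where you could wrongly report no enrichment.

Try emptying the cytosol while the cells are still unfixed. Wash twice in cold 110 mM potassium acetate, 20 mM HEPES pH 7.2, 2 mM magnesium acetate. Add 40 µg/mL digitonin in that buffer for 5 minutes on ice. Rinse, leave 5 minutes in fivefold buffer, rinse, and fix. These are HeLa conditions, and success varies between labs, so compare with directly fixed cells. Check that soluble GFP washes out, and raise the dose or time if it stays.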